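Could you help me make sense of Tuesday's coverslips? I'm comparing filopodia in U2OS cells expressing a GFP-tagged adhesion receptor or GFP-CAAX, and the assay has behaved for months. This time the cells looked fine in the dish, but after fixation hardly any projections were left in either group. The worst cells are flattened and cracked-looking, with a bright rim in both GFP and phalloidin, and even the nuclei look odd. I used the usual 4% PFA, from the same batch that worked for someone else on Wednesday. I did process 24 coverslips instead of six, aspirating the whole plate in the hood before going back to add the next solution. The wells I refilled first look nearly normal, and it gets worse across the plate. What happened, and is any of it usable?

Your coverslips almost certainly dried out between aspiration and refilling. Hood airflow dries them quickly, collapsing filopodia and leaving flat, cracked cells with bright rims. The gradient in refill order is the giveaway, and Wednesday's result clears the PFA.

I wouldn't quantify any of them, since even the nearly normal wells may have lost fine projections, and rehydration won't restore these. Keep the best for checking expression only.

For the repeat:

1. Aspirate and refill one well at a time, leaving a little liquid behind.
2. Work in batches of six, with both groups interleaved.
3. Consider adding an equal volume of warm 8% PFA directly to the medium, which avoids draining live cells.
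4. Keep coverslips wet through staining and mounting too, using a humid chamber for small drops.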